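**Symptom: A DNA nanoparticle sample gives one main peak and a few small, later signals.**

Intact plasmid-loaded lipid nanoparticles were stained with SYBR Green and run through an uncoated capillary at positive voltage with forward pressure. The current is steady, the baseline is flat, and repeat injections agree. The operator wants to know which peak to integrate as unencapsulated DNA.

The usual response is to assign peaks as in an mRNA assay, but under these conditions unencapsulated plasmid overlaps the stained particles. Integrating any shared peak overstates free DNA, and a missing peak proves nothing.

**Remedy:** Replace the NaOH rinse with one minute of dynamic neutral coating solution to suppress electroosmotic flow. Refill with dye-containing buffer and rerun at about −10 kV, keeping 0.6 psi of forward pressure. Look for free plasmid well ahead of the particles. These settings are not widely validated, so verify that added plasmid enlarges the leading peak.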